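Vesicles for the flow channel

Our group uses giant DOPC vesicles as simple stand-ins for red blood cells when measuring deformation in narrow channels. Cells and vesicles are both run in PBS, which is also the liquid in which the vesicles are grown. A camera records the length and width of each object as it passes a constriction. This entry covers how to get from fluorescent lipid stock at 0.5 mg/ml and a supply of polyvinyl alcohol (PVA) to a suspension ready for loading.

Steps 2 and 5 decide whether vesicles enter the channel one at a time. The salt in PBS makes them grow on PVA as crowded, attached domes. The familiar tap on the chamber, although effective in low-salt buffer, therefore releases clumps that cannot be measured as single objects.

1. Spin coat plasma-cleaned coverslips with 5% PVA (molecular weight near 145,000) and dry them at 50°C for half an hour. This makes the layer on which the lipid swells.
2. Distribute only about 1.3 µg of lipid per cm², as evenly as possible. For our 18 mm circles, that means about 6.6 µl of stock. A thin deposit gives fewer vesicles, with space between them.
3. Keep the coverslips under vacuum for a minimum of two hours to remove solvent. Add 1 ml of PBS and wait about an hour. DOPC needs no heating.
4. Focus on the film, then raise the focus a few micrometers. This shows whether you have packed domes or separate spheres. Carry the chamber carefully, because knocks can loosen clumps.
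5. Detach the vesicles by softly pipetting 200 µl up and down just clear of the surface. Mild flow lifts them away intact. Never tap, and do not use the sonic bath, which gives smaller vesicles with internal tubules and adhering debris.
6. Move the suspension with a cut tip to a chamber treated with 3 mg/ml beta-casein for five minutes. The wide opening reduces shear, and the protein stops vesicles from bursting on glass.
7. Inspect the transferred sample before loading, since this is what the channel will receive. Accept single, smooth vesicles of roughly 10–100 µm. If rings are bunched together, use less lipid next time. If they are small or contain tubules, work more gently.

The yield of this procedure has not been quantified, and it rests on images of DOPC alone. For another composition, harvest parallel chambers by tapping and by pipetting, and tally single, clustered and damaged vesicles.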